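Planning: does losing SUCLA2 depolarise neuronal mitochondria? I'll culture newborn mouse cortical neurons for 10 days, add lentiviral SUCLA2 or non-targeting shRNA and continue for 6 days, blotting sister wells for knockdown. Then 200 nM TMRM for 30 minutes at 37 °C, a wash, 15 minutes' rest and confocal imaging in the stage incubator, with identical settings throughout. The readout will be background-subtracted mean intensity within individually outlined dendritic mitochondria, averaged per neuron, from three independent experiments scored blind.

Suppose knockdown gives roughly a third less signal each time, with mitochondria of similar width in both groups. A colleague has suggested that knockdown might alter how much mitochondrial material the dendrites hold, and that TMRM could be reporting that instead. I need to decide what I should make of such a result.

A dendritic mitochondrion accumulates TMRM according to the voltage across its inner membrane and the dye concentration in the surrounding cytosol. Having more or fewer neighbours would change the total fluorescence of the dendrite, but would have little effect on the mean intensity inside its own outline. Thinner mitochondria could look dimmer because they fill less of the optical volume, but losing a third of the signal this way would need substantial thinning, which the similar widths argue against. The colleague's concern therefore applies mainly to whole-cell or whole-dendrite measurements.

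During 30 minutes in 200 nM TMRM, the mitochondrion may take up enough dye to self-quench. During the wash and rest, it stays warm and respiring while gradually losing dye, so the image is not a true equilibrium measurement. However, both groups follow the same schedule, and quenching mostly compresses differences, with a less polarised organelle still tending to be dimmer. Provided that the time from wash to imaging is matched, this limits conversion to millivolts much more than it threatens the direction.

The dye must also cross the plasma membrane, so a depolarised neuron supplies less to its mitochondria. Explaining the whole effect this way would take a sustained depolarisation of roughly 10 mV. That is possible in energy-starved neurons, but with a matrix enzyme as the target, it would more probably accompany a mitochondrial defect than occur alone. Comparing mitochondrial with nuclear TMRM intensity at a low, non-quenching concentration would separate the two contributions.

With knockdown confirmed, the result should be read as evidence that SUCLA2 loss partially depolarises dendritic mitochondria. Altered mitochondrial content is not a plausible explanation for this readout. It should be reported as a third less TMRM signal per mitochondrion, which does not mean a third less potential.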